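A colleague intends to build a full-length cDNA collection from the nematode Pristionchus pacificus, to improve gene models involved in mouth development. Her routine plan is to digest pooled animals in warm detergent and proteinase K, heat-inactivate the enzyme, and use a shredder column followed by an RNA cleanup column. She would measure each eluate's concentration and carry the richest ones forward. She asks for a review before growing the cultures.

Most people would begin as she does, by picking the tubes with the most RNA. That cannot tell her which contain whole transcripts. In C. elegans, this kind of heated digestion gives degraded RNA in about the same quantity as an intact preparation. Whether Pristionchus suffers likewise is not established, so one comparison belongs ahead of her libraries.

She should divide a single culture into pools and put half through her routine. The remainder should skip digestion and go, in 30 µL of RNAlater each, into precooled tubes containing a 5 mm steel bead. These need 15 minutes on dry ice, 2 minutes at room temperature, and 4 minutes of milling at 50 Hz in 600 µL of RLT buffer. She should then spin them, mix each supernatant with an equal volume of 70% ethanol, and purify on RNeasy columns.

The RNA Quality Number decides the matter. She should change methods if the milled pools alone reach 8. Poor scores from both should send her looking for RNases or slow handling. If her routine reaches 8, she should build the collection with it.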